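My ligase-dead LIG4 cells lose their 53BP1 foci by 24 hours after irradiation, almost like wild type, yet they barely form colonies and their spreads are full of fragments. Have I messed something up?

Probably not. My best bet is that the foci are disappearing while the breaks remain. Poor survival and fragmented chromosomes are just what ligase-dead LIG4 should give, and 53BP1 reports chromatin signalling, which can be lost without ligation. LIG4-deficient cells usually do keep their foci, though, so consider these causes in order.

- The cells have moved through the cycle. By 24 hours many will be in G2, where resection displaces 53BP1, or will have passed through mitosis, leaving fragments in micronuclei that recruit it poorly. Irradiate arrested cells and hold them in G0/G1, using EdU to exclude any that escape.
- The worst-damaged cells have been lost. If they detach, you score only the healthiest. Count attached and floating cells at each time point, and lower the dose if losses are large.
- The scoring is hiding damage. Late foci can merge into a few large ones, and at low doses backup end joining narrows the gap with wild type by 24 hours. Measure focus size and intensity, and look for exchanges in your spreads as evidence of misjoining.
- The dead protein is changing what happens at the ends. Inactive LIG4 still holds ends together and can support some joining by LIG3, so it need not behave like a null. Compare the two side by side.

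The quickest test is to give arrested and cycling cultures 2 Gy and fix at 0.5, 4, 8 and 24 hours, with unirradiated controls. Include wild type, the mutant and ideally a null, and stain for γH2AX, 53BP1 and cyclin A. If foci persist only under arrest, cell cycle progression or the cell loss that follows it explains your result. If γH2AX persists without 53BP1, stain for RPA or RAD51 to check for resection.

If both markers clear even under arrest, breaks may still remain, since the two share a pathway and can fade together. Measure breaks directly in every line by pulsed-field gel or neutral comet at 0 and 24 hours after 20 to 40 Gy, staining foci in parallel. That separates real rejoining from breaks that have stopped signalling.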